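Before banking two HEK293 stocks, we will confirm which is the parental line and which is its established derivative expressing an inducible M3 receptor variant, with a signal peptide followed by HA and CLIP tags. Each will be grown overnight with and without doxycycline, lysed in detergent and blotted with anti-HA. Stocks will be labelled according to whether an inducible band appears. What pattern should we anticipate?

This paragraph relies on one marker for a target that exists in several forms, which can turn a real positive into an apparent negative. Listeria screens, for example, lose true members of a lineage when those members lack the gene being amplified. Here, anti-HA may well miss the mature, N-glycosylated receptor, which is most of what the cells contain.

That would mislead you if you needed an amount, or if the positive stock contained no recognisable form. You need only an identity, and anti-HA does detect this construct's immature form. Undercounting cannot make the parental line produce an inducible tagged protein.

Expect a doxycycline-dependent band in one stock, possibly running faster than mature receptor would, and none in the other. Proceed with anti-HA as written, and bank the positive stock as the receptor line.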